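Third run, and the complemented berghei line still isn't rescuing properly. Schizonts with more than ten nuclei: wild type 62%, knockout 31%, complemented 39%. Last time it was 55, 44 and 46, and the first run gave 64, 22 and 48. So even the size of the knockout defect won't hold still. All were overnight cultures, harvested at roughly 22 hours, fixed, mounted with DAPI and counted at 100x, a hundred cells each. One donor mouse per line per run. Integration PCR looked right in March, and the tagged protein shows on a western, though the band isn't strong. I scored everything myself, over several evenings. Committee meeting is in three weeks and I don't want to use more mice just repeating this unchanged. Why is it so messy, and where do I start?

My best bet is that the knockout develops slowly, making a single harvest very sensitive to starting age. Mature berghei schizonts accumulate in culture, so wild type plateaus while a delayed line is still adding nuclei. That fits your steady wild type and swinging knockout. Rescue may also be partial, with means of 60% for wild type, 32% for knockout and 44% for complemented, but these runs can't establish that.

I'd consider these causes, in order:

- Donor infections differ in stage and parasitaemia. Match them at about 1 to 3%, bleed at the same hour, stage a starting smear and standardise gassing.
- Counting adds noise. A hundred cells gives a 95% interval of about ten points either way, and a cutoff magnifies scoring drift. Record actual counts, excluding gametocytes and multiply infected cells.
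- If the knockout stalls before segmentation, one undivided nucleus may hold separate DAPI foci. Counting those as nuclei could hide a failed final division and blur any rescue.
- The complemented line may still contain knockout parasites, which a positive integration PCR doesn't exclude. If so, it needs cloning.
- The construct may express poorly, or the tag may impair function. The fallback is restoring the untagged gene at its own locus with native UTRs.

Start this week without mice. Have someone code your existing slides, then score 300 parasites each, ideally from z-stacks. If the runs converge, counting caused the scatter. If you kept Giemsa smears, score nuclei and merozoite formation on those, separately from DAPI foci. Many foci but few Giemsa nuclei would fit failed division, though Giemsa can merge crowded nuclei, so confirmation needs envelope imaging. Meanwhile, PCR recent material for the unrepaired knockout locus and stain schizonts for the tag. A mix of positive and negative mature schizonts suggests a mixed line, whereas uniformly faint staining points towards low expression.

If the line is pure, do one run in week two, sampling each culture for both stains at 18, 22, 26 and 30 hours. Add Hoechst flow cytometry if available, and check Giemsa smears for late degeneration. A knockout that catches up and forms merozoites is delayed, while one that plateaus low makes fewer nuclei or arrests.

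For the committee, plot each run separately, labelled as DAPI foci. The knockout is below wild type in all three, and rescue is unresolved.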